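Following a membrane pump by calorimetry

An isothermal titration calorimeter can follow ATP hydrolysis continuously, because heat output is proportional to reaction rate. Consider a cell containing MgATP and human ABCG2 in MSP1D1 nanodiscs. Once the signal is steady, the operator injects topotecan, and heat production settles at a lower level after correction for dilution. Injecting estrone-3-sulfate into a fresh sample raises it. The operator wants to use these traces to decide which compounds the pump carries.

The direction of each step shows only whether loaded pumps cycle faster or slower than empty ones. For a loaded fraction f, the rate changes by about f × (v_loaded − v_empty). Nanodiscs raise v_empty enough to make this negative for topotecan, a transported drug that stimulates in liposomes. The smaller estrone-3-sulfate still gives a positive step, so the enzyme has speed in reserve. Topotecan probably delays closure of the nucleotide-binding domains, although this is inferred from structures and size is not a proven guide.

Record vehicle, test drug, a known stimulator and a known inhibitor on one preparation, beginning at 37 °C with 2 mM ATP, 10 mM MgCl₂ and 50 µM substrate. Vary the dose, and verify the direction with a second reconstitution. Then repeat in proteoliposomes, comparing absolute rates as well as ratios. Match the lipids where possible, since they may contribute to the reversal. Finally, measure ATP-dependent accumulation of the compound itself in vesicles. Classification must rest on that measurement, because heat reports only the ATP spent.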